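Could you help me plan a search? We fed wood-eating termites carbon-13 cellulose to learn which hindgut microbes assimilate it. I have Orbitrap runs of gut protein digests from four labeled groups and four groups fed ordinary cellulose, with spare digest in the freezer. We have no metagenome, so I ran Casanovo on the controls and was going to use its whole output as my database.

De novo predictions arise from fitting sequences to fragment peaks, and where peaks are missing, the software guesses among residues with the same total mass. Your output therefore holds real peptides alongside near copies that can outscore them and still beat decoys. Deleting those matches later won't return the true ones, so filter first.

Pool the control predictions and keep those scoring above 0.99. You will sacrifice some real sequences, but removing their competitors can win back more. If the fed groups are heavily labeled, remeasure them mixed equally with control digest to supply reference identifications. Search with cleavage disabled at a 1% false discovery rate, then quantify incorporation in MetaProSIP.

This cutoff has support only from defined or enriched communities, and hindguts are more diverse. Run complete searches at 0.95 and 0.995 too, and choose whichever yields the most labeled peptides that appear in at least two samples and match proteins of plausible gut residents. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides each.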